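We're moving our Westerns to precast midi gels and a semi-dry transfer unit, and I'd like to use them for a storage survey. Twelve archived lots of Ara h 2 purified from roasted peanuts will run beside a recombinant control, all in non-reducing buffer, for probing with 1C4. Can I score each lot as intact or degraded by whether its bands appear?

You would score even intact lots as degraded. Unless it is reduced, Ara h 2 purified from roasted peanuts gives no 1C4 signal on a blot. The recombinant shows up either way, so its band would conceal the mistake.

Prepare every lot in 4× SDS sample buffer containing 300 mM DTT, diluted to 1× with the sample, and heat for 10 minutes at 95 °C. Load 2 µg of each, probe at 1:1,000 and look for the isoforms around 16–18 kDa. Run the entire survey reduced, however well the control performs without DTT.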